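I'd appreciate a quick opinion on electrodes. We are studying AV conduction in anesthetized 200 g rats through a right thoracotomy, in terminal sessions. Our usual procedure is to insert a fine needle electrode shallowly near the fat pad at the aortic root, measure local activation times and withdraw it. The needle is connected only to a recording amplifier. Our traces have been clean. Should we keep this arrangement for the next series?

Keep your needle and proceed as usual. Sticking and fatal tearing become a concern when electrosurgical current passes through an embedded needle, as in attempts to destroy the AV node. That job calls for a polished, blunt 0.8 mm tip resting between the fat pad and aorta, although results vary across labs and you would need to pilot it. Your electrode only feeds an amplifier, so nothing heats the tissue onto the metal. Stay clear of the aorta, withdraw gently and check for ordinary puncture bleeding.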